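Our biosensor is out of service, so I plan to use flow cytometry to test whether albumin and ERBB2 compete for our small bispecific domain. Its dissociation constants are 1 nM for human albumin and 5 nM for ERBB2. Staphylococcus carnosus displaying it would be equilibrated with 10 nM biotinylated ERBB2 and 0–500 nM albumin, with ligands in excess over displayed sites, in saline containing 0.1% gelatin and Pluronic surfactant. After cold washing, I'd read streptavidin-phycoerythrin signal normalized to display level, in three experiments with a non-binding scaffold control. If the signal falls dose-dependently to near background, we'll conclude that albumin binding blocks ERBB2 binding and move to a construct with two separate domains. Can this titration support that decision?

Replacing a biosensor with cells requires that the concentrations can reveal competition and that fluorescence still tracks occupancy. Without albumin, 10 nM ERBB2 should occupy about two thirds of the sites. If binding is mutually exclusive, the signal should halve near 3 nM albumin, and occupancy should fall to about 0.4% at 500 nM. Independent binding predicts a flat curve. With both ligands in excess, these outcomes are well separated.

Unlike a biosensor, cytometry reads binding after a wash, during which some ERBB2 will dissociate. Cold washing limits this, and a constant fractional loss leaves the curve's shape intact. If albumin instead accelerated ERBB2 release from a doubly occupied domain, the mechanism would differ from strict exclusion, but the interference would still favour separate domains.

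Albumin might also suppress signal merely by blocking sticky surfaces. However, 500 nM is only about 0.03 mg/mL, against 1 mg/mL gelatin plus surfactant, and the non-binding scaffold shows how much signal is nonspecific. Any free biotin accompanying the albumin is removed by washing.

The remaining issue is the display system. Common S. carnosus vectors were designed for binders to other targets, and report display through an albumin-binding fusion partner detected with labelled albumin. That works because albumin is otherwise uninvolved. Here, such a tag would recruit albumin beside your domain, and the titration would compete with the normalization probe. You have not specified your reporter, so this may already be dealt with. Competition for the probe would tend to raise the normalized signal and hide a real effect, while crowding by tag-bound albumin could lower it.

Provided display is read through a tag that does not bind albumin, run the titration as planned. A dose-dependent fall to near background would support concluding that albumin blocks ERBB2 binding and moving to the two-domain construct.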